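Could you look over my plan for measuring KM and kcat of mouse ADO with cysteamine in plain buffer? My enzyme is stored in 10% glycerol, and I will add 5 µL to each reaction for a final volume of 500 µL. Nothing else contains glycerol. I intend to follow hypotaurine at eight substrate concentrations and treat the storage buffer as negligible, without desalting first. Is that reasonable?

An initial rate reflects the solution that the enzyme experiences after mixing, so the relevant quantity is the final glycerol concentration. Yours is 10% × 5/500, or 0.1%.

Glycerol does matter for this reaction when it is concentrated. Catalytic efficiency is about doubled at 25% and about seven times higher at 55%, which makes glycerol-rich assays poor stand-ins for plain buffer. Even 5% has little effect on efficiency, however, and you will be fiftyfold below that. Desalting would cost protein without improving the answer.

Spread your eight cysteamine concentrations below and above the expected KM, and keep pH, temperature and enzyme volume constant. Measure hypotaurine in triplicate during the linear phase, subtract enzyme-free blanks, and fit the rates to the Michaelis–Menten equation. Divide Vmax by the enzyme concentration to obtain kcat, and list the 0.1% glycerol with the other conditions in your methods.

Go ahead and pipette straight from the stock, treating the results as plain-buffer kinetics.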